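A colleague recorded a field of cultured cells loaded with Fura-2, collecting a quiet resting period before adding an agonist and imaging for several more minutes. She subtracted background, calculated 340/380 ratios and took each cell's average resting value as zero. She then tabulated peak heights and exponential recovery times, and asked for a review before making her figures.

The signals excited at 340 and 380 nm can fade at different rates, so their ratio may move while calcium stays constant. A fixed zero leaves that movement in her table. A sinking ratio reduces peaks and shortens apparent recovery, while a climbing ratio inflates both. Recovery times and small, late responses are most vulnerable.

She should average the ratio over the area covered by cells and fit D(t) = a·exp(−bt) using only frames before the agonist, with b free to be positive or negative. The end of the recording must stay out of this fit, since calcium often has not returned to rest and real signal would be removed.

If the curve, extended to the last frame, changes negligibly compared with her smallest response, the table can stand. Otherwise, she should replace each ratio R(t) with R(t)·D(0)/D(t), recalculate the resting values and repeat her measurements. Cells that ignored the agonist should then be level throughout. If they are not, the extrapolation should not be trusted.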